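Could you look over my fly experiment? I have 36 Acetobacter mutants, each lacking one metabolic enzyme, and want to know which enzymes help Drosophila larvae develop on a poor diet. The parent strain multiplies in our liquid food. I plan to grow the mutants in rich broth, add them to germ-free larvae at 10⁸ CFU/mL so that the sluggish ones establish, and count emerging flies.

I would change the starting density first. Larvae digest bacteria, and that many broth-grown cells could supply whatever a mutant cannot make on your diet. An important enzyme would then look unnecessary, and retesting hits would never recover it.

Pilot the parent at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL beside germ-free controls. Take the lowest dose that reliably supports development, with 10³ as your default, so that nearly all bacterial biomass forms on the fly food. Screen all 36 mutants there, using washed cells and equal rations. Keep 10⁸ as a rescue comparison.

Deal with sluggish strains by plating food and washed larvae over time. Poor development with normal counts suggests a metabolic contribution, which you should confirm by complementation. Poor development with low counts is ambiguous and calls for intermediate doses. Record development time, and analyze emergence with a binomial mixed model, with experiment and vial as random effects.

This advice rests on limited mosquito evidence, and the feeding explanation is unproven. Running both doses together will show whether masking occurs in your flies.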